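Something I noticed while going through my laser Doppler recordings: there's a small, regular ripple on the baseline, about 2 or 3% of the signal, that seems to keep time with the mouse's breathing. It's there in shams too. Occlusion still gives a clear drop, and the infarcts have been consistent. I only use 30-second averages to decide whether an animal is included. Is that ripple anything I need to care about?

No, that ripple is normal. Each breath moves the tissue slightly relative to the probe and causes small swings in blood pressure and venous return, and laser Doppler picks up both. Seeing it in shams fits with that.

It won't affect your inclusion decisions either. An anaesthetised mouse takes dozens of breaths in 30 seconds, so the ripple averages out almost completely, and 2 or 3% is tiny beside the fall of 70% or more that you would usually require for occlusion. There is no need to filter the traces or reanalyse earlier animals. Keep using the same averaging window for baseline, occlusion and reperfusion.

It would only deserve attention if it grew much larger or came with sudden steps or drift in the baseline. In that case, check that the probe is firmly fixed and that the fibre isn't resting on the chest or being tugged. Taping a slack loop to the table usually helps. If the swings become large and slow, look at the mouse, because gasping can mean that the anaesthesia is too deep or the airway is compressed.

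With clear drops and consistent infarcts, you can carry on as you are.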